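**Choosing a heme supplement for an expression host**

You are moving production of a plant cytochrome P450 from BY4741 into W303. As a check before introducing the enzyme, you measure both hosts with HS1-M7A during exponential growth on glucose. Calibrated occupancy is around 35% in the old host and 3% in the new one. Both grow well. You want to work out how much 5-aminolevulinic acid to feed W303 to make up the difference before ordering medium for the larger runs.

**Likely cause.** The gap is expected and does not establish a shortage. BY4741 has defective HAP1, which raises free heme even though total heme is roughly a quarter lower. With functional Hap1, healthy W303 usually leaves M7A almost empty. Feeding it up to 35% would chase a mutant's baseline.

**What to do.**

1. Confirm the HAP1 allele in each host.
2. Express HS1 in W303. Determine R_empty in heme-depleted cells and R_full in permeabilized cells saturated with hemin, then convert the eGFP/mKATE2 ratio R using (R − R_empty)/(R_full − R_empty).
3. Look for substantial loading, around 70%. Evidence for that value is limited, so use your own untreated reading as the reference.
4. Assay total heme independently. If it is adequate and HS1 is well loaded, the low M7A reading gives no reason to supplement.
5. Introduce the P450 and compare HS1 occupancy with an empty-vector W303 control, recalibrating in each strain. M7A has too little room to reveal a drain. Pilot both sensors again if production uses another medium or growth phase.

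**Decision.** If expression lowers HS1 occupancy, titrate the supplement toward the W303 control value, and check that enzyme activity benefits before ordering in bulk.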